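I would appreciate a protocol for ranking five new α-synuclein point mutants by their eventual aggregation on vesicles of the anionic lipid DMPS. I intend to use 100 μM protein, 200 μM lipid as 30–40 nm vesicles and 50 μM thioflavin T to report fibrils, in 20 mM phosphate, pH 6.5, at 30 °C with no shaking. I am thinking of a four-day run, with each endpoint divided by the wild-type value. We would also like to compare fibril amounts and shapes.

The most important change is to run for 400 hours. In this assay the variants E46K and G51D give less signal than wild type after four days, then roughly 50 or more times as much by 400 hours. A30P, also slow, stays below wild type. Your mutants could follow either pattern or neither, and four days will not tell you which.

1. Put wild type, your five mutants and E46K or G51D on one nonbinding plate. The extra variant shows whether the run can reveal a late rise. Use triplicates with and without lipid, add 0.01% sodium azide and seal with foil.

2. Check detector headroom, since a clipped signal looks like a finished reaction. As a first attempt, choose a gain that places the wild-type plateau below 1% of the range.

3. Record every 20 minutes without shaking, and rank at 40, 100, 200 and 400 hours. Do not settle for 200 hours, when G51D has barely begun to rise.

4. For structure, take a starting circular dichroism spectrum, then use circular dichroism and electron microscopy at 200, 400 and 600 hours. Set aside enough material, because fibrils keep changing even when the dye signal is steady.

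5. For amounts, measure the protein that remains soluble. Fluorescence alone does not establish yield.

6. If any mutant rises late, check that the wells have kept their volume, the protein is intact and fibrils are present. Fix any fault and repeat. If all three checks pass, confirm with an independent protein preparation and run future assays beyond the last transition.

7. If nothing rises late, the positive control has failed, so troubleshoot and run the plate again. If the control alone rises late, later dye runs can stop at your mutants' plateau.

Reserve seventeen days of reader time, and present the result as the ranking at 400 hours.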